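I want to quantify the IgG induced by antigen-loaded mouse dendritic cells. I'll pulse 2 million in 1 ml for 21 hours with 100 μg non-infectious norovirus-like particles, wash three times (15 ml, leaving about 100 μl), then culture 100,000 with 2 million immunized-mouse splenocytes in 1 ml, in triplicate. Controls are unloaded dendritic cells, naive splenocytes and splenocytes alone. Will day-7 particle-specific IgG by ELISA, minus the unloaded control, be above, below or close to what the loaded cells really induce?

Pulsing and washing were developed largely with soluble proteins and peptides, and rely on unbound antigen staying in the supernatant while cells pellet. Norovirus-like particles are much larger, roughly 40 nm across, but still do not sediment appreciably in a brief spin at a few hundred g. A reasonably dispersed preparation should therefore wash out normally.

Carryover deserves a calculation because repetitive particles stimulate memory B cells efficiently, and the unloaded control would not correct for it. Each wash dilutes free material about 150-fold, giving roughly 3 million-fold over three washes. At most about 30 pg of the original 100 μg remains by dilution, and each well receives one twentieth, or roughly 1.5 pg. Even washing a hundred times less effective would leave only about 0.15 ng/ml. By comparison, if the dendritic cells retained just 0.1% of the pulse, they would bring 5 ng into each well. Free carryover is therefore unlikely to contribute much. Heavy aggregation could defeat the washes, but nothing here suggests it. Particles held by the cells and later handed to B cells are part of what loaded cells induce.

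An error in the other direction could arise if released particles bound secreted IgG and hid it from the ELISA. This would require intact extracellular antigen in amounts approaching those of the antibody. Only a small fraction of the pulse is likely to be retained, and much of that will be degraded over the week, while IgG accumulates. Masking should be minor unless the response is very weak.

The subtracted day-7 value should be close to what the loaded cells really induce. The unloaded control removes secretion by existing plasma cells and nonspecific dendritic cell support, so the plan can proceed, with supernatants read within the ELISA's linear range.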